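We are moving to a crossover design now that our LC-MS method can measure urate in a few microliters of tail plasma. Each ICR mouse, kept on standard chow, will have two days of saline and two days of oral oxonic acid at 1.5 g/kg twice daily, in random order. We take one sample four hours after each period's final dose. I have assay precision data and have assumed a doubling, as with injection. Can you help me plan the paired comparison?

Revisit the doubling first. Pairing and a sensitive instrument reduce noise, but they cannot enlarge the biological response. With your strain, diet and schedule, the within-mouse ratio may sit near one at four hours, whatever injection would produce.

Use your small sample volumes to run a preliminary time course at roughly one, two, four and eight hours. Include saline, oxonic acid, inosine at 1.5 g/kg per dose, and the two together. Anticipate only about 120 µM with both, and make sure baseline samples are quantifiable. Responses are inconsistent across laboratories, so let these measurements set your effect size and sampling time.

If you adopt the combination, calculate each animal's log ratio of combination to inhibitor alone, allow for period in the analysis, and keep an inosine control. Urate takes one to three days to drift back toward baseline, so confirm recovery before switching treatments.

Inosine is not essential in every model. Oral potassium oxonate at 250 mg/kg daily for seven days can raise urate in Kunming mice, but the associated kidney injury could carry over between periods. Test that option in parallel groups.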